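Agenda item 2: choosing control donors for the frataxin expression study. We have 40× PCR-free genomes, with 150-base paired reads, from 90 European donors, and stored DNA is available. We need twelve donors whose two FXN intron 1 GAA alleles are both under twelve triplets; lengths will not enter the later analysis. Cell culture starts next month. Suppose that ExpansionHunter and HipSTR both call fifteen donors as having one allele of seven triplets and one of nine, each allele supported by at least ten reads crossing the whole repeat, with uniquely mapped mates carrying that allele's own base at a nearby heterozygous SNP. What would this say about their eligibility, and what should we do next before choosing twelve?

The main way short reads could mislead you at FXN is by missing a long allele. An expansion cannot be crossed by a 150-base read, so a carrier can look homozygous for the short allele. Your fifteen donors, though, would each show two different short alleles. Seven and nine triplets occupy only 21 and 27 bases, leaving ample flanking sequence, so both lengths are read directly.

Could one real allele be masquerading as two? Polymerase slippage can produce a second length, but PCR-free libraries remove its main source, and ten or more spanning reads per allele would be hard to explain that way. More decisively, slipped reads would carry the same SNP base as their parent allele. Yours separate by SNP base, which accounts for both chromosomes.

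The repeat also sits within an Alu element beside an A-rich tract, so reads from elsewhere could be misplaced there. Agreement between the callers would not settle that alone, because they use the same reads. The uniquely mapped mates do settle it by anchoring each allele to FXN. Any ambiguity over the repeat boundary might shift a count by about one triplet, which leaves nine below twelve, and exact lengths play no part in your analysis.

A hidden expansion would now require an extra copy of the locus or substantial mosaicism, and nothing here suggests either. Alleles this short are ordinary and stable in Europeans, so a shared genotype is unsurprising. Using the stored DNA for long-range or repeat-primed PCR would therefore revisit a question that the reads have already answered.

All fifteen donors would meet your repeat criterion, and I would be very confident of that. Choose twelve on your usual matching and practical grounds and proceed to culture next month. No further repeat testing is needed.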